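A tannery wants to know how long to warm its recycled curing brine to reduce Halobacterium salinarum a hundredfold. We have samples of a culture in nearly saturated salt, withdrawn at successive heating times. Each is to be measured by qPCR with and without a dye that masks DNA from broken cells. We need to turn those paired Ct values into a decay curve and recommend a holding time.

Ordinarily, propidium monoazide goes straight into the sample, but in brine it leaves dead cells partly amplifiable, falsely flattening the curve.

If fraction f is intact and dead DNA is delayed D cycles, apparent survival is f + (1 − f)2^−D. With D near 5, it never falls below 3%, so your target looks unreachable.

Raising D above 10 requires both spheroplasts and a roughly 580 bp amplicon. Expect only 6 without EDTA, or 3 with 100 bp. Before dyeing, therefore, apply 5 mM EDTA in 2 M NaCl, 25 mM KCl and 15% sucrose, which preserves live-cell signal. Check that heated survivors tolerate this, then fit the curve.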